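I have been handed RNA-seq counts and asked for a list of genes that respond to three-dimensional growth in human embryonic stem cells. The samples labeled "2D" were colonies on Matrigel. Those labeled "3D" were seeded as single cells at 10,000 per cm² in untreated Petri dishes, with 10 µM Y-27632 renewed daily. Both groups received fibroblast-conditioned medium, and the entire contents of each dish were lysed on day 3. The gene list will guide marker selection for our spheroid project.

The inhibitor was renewed daily, in conditioned medium, on sparse cells. Under those conditions, human ES cells tend to attach to untreated polystyrene and self-renew separately, with their myosin II-dependent junctions weakened by ROCK inhibition. The "3D" samples may contain hardly any spheres. A routine comparison would pass off the effects of drug, surface and lost contact as spheroid markers.

Before naming any genes, I need to establish the arrangement, especially as this behavior is documented in few lines. I will request photographs of the dish floor on days 2–3, or repeat the culture. In both groups, I will stain for Oct3/4 and E-cadherin and calculate what share of Oct3/4-positive cells have a line of E-cadherin at a shared border. Expression levels cannot tell me where that protein sits.

If the cells are attached and scattered, I will relabel the contrast as dispersed, inhibited cells versus colonies. For real aggregates, I will ask for about ten million cells per untreated 10 cm dish, in unconditioned medium without inhibitor, and account for the differentiation that embryoid bodies undergo.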